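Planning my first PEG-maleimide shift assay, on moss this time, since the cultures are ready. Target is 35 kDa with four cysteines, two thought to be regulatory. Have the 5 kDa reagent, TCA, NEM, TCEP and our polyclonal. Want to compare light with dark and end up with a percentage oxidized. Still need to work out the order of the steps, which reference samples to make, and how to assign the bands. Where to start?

Start by blocking with NEM, then reducing, then adding PEG, so that shifted bands represent originally oxidized cysteines.

- Blot the moss dry, freeze it under its treatment lighting and grind into cold 10% TCA. Pellet and wash twice with cold acetone.
- Dissolve in 2% SDS, 100 mM HEPES pH 7, 1 mM EDTA and 50 mM NEM for an hour at room temperature.
- Precipitate and wash, then reduce in NEM-free buffer with 10 mM TCEP for 30 minutes.
- Precipitate again, since TCEP consumes maleimide. Label in SDS buffer with fresh 2 to 5 mM PEG-maleimide for an hour, quench with DTT and run a 10% gel.

Pilot three references first:

- Omit PEG to locate the unshifted band.
- Reduce and clean up before NEM to test blocking. Nothing should shift.
- Omit NEM to get the four-tag maximum. A parallel sample with limiting PEG gives a countable ladder.

Assign bands against that ladder, because each tag often adds 10 kDa or more in apparent size. Expect zero tags when reduced and two when oxidized, or two and four if the other pair forms a permanent disulfide.

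Percentage oxidized is the oxidized band divided by all target signal in the lane, ideally across three cultures. PEG can impair transfer and antibody binding, so compare totals with and without it, and treat percentages as relative if signal drops.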